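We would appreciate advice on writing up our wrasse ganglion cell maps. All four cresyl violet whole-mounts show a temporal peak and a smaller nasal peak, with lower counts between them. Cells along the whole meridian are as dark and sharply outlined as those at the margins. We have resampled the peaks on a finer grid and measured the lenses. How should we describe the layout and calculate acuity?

Report two areas of high density. A divided streak is suspect when leftover vitreous leaves the central retina pale and hides cells from the count. Your meridian is stained as well as your margins, and the layout recurs across retinas, so the lower counts reflect real spacing.

Go ahead with the standard calculation for each eye. Focal length f is 2.55 times lens radius in millimetres, and a = arctan(1/f) in degrees. Using the temporal peak D in cells/mm², anatomical acuity is √D/(2a) cycles/degree.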